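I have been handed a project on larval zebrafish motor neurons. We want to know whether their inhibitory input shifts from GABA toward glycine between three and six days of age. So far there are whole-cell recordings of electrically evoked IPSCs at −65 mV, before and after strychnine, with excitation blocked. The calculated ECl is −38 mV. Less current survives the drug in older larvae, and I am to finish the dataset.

Two receptors that pass chloride need not share a reversal potential. Their IPSCs can reverse 10–15 mV apart, and as much as 30 mV or so below the calculated value, despite dialysis. If GABA's reversal approaches −65 mV with age, I could mistake lost driving force for a transmitter switch.

I therefore need two current-voltage curves from each neuron. Using caesium and QX-314, I'll evoke responses during randomized steps from −105 to +15 mV, repeat in strychnine, and verify that adding gabazine abolishes them. I'll keep the stimulus and averaging window fixed, remove baseline current, and subtract junction potential and series-resistance error from each command.

After fitting splines, I'll obtain glycine as control minus strychnine at matched voltages. The slopes at −60 mV give g_GABA/(g_GABA + g_gly), which is what I'll compare across ages.

The evidence varies between labs, and fish may show no gap, so I'll inspect both zero crossings at each age. Meanwhile, our existing numbers are only current fractions at −65 mV.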